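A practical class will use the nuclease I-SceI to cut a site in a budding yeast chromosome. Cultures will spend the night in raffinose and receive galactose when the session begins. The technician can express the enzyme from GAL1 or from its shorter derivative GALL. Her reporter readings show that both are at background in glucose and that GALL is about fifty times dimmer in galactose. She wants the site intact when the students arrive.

**1. Which promoter should she start with?**

She should use full-length GAL1. Weaker GALL leaks more in raffinose, probably because it lacks one of two adjacent Gal4 sites needed for complete Gal80 repression.

**2. Why did her readings miss this?**

Glucose adds Mig1 repression, masking the difference.

**3. How should she check?**

She should measure single-copy, degron-free reporters in raffinose, subtract reporter-free cells grown likewise, and divide by corrected, fully induced GAL1 signal. Since fluorescence misses rare cuts, she should also test the site in uninduced cultures.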